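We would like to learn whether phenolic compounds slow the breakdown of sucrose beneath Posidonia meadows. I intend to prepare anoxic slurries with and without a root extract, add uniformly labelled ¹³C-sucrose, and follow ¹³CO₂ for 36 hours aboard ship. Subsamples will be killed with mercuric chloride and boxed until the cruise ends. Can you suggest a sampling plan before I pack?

Pack freezer tubes, because you need two records of every time point. Supposedly killed samples from this sort of incubation sometimes show signs of still metabolising, and ¹³CO₂ added in the box could distort your treatment comparison.

From zero onwards, divide each 5 ml draw. Freeze 2 ml at −20 °C without delay. Inject 3 ml into a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride, and log that it was dosed and shaken.

Ashore, determine the frozen sucrose by gas chromatography–mass spectrometry and multiply its molar decrease by twelve. Omit and report any vial whose background-corrected inorganic ¹³C is higher than this by more than measurement error. The screen catches only impossible values, and it rests on experience rather than a comparison with mercury alone.

Before sailing, poison live slurry water, then label it. Read half the replicates immediately and half after your longest planned delay, alongside labelled poisoned sterile and unpoisoned controls. Any stored poisoned vial clearly above the fresh and sterile ones means checking dosing and mixing, cutting storage time and retesting. No gain anywhere means repeating with active slurry. If only unpoisoned water gains, sail with your present dose and the freezer tubes.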